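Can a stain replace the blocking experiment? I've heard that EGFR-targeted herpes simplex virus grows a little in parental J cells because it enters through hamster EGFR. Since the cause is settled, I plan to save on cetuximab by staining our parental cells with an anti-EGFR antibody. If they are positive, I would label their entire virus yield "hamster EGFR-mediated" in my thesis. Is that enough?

No. The low-level replication is real, and cetuximab reduces it to background, but hamster EGFR is only the probable route. A positive stain fits that explanation. It shows that an antibody binds the cells, without telling you how much infection depends on that binding.

Keep the stain, and infect both parental and human EGFR-expressing cells with no antibody, with cetuximab, and with the same amount of isotype antibody. Use 83 µg/mL, starting 1 hour before the 1.5-hour exposure and continuing until 24 hours after it ends. Smaller wells will save antibody.

The engineered line shows whether your blocker works. In the parental line, a reduction with cetuximab alone demonstrates a specific endogenous target. If the isotype also lowers the yield, suspect a general antibody effect. To write "hamster EGFR-mediated" without qualification, you would need to knock that receptor down or out as well.

For the thesis, run the block and describe the portion that only cetuximab removes as "specific, probably through hamster EGFR."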